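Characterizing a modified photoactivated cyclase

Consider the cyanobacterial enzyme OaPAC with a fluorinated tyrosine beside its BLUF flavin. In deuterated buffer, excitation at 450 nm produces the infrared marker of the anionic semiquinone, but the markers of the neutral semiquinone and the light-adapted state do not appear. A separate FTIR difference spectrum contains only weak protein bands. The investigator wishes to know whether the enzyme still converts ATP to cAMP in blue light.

The customary reading infers inactivity from the transients and treats the FTIR as confirmation, but each can overlook function. Inefficient flashes conceal what sustained light may accumulate, and subtraction removes protein already active in darkness. Near-normal catalytic efficiency remains possible, although how commonly is unknown. Look for a slight visible red shift during prolonged illumination, which is suggestive only. Then decide by measuring initial rates in continuous light and darkness, with wild type alongside. Vary ATP, and compare kcat, KM, their ratio and the absolute dark rates.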